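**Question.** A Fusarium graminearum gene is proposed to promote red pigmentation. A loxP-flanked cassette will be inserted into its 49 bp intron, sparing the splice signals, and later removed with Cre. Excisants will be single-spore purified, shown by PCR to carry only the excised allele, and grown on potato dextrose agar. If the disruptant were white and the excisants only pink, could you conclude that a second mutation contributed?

**Model answer.** Lingering cassette-bearing nuclei are the obvious concern, but purification and genotyping deal with that.

The inference treats a reverted allele as the original, although it retains foreign sequence in a cramped, processed region. Such additions can reduce output by themselves, probably by interfering with processing.

Here loxP adds at least 34 bp to a 49 bp intron. That alone might explain the pink colonies, so a second mutation cannot be inferred, and the gene's contribution could be understated.

Short introns can tolerate loxP badly even with their splice signals preserved, while a scar just before the start codon can be almost neutral. The cassette can inactivate from either site, so remake the insertion about 7 bp upstream, deleting nothing and creating no start codon. Because laboratories report mixed outcomes, test this by comparing colour onset and intensity in several confirmed excisants from each site, the wild type and the disrupted parents, using equal inocula.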